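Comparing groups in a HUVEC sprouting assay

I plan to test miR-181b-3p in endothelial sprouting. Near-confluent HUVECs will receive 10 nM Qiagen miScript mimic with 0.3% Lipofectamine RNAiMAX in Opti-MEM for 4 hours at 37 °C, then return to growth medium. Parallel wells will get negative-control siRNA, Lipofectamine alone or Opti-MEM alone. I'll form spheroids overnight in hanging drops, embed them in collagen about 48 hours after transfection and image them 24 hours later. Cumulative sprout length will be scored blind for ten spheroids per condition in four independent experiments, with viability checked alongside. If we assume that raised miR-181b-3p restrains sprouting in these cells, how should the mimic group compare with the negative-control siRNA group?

The comparison depends first on whether the mimic is still active when sprouts form, about 48 to 72 hours after transfection. Cell division dilutes a transient mimic, but guide strands loaded into Argonaute generally persist for several days. Near-confluent HUVECs have limited room to divide, and they proliferate little within spheroids. A four-hour exposure to 10 nM duplex with RNAiMAX is an ordinary, effective treatment for these cells, and the delay gives target proteins time to fall. Most of the activity would have to disappear by day two to erase the effect, which is unlikely.

A second possibility is that transfection stress reduces sprouting by itself, since HUVECs are sensitive to lipid reagents and serum withdrawal. However, the exposure is brief, recovery is long, and the negative-control siRNA group receives the same treatment. Used at the same concentration, that control is a suitable comparator, because it is also a short RNA duplex that engages the same silencing machinery. The Lipofectamine-only and Opti-MEM-only groups will show any effect of the control duplex or the lipid, while the viability measurements will reveal cell loss large enough to resemble reduced sprouting.

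On the stated assumption, the mimic group should show a lower cumulative sprout length per spheroid than the negative-control siRNA group, through fewer sprouts, shorter sprouts or both. The three control groups should be broadly similar, perhaps with slightly less sprouting in those exposed to lipid. A partial reduction is more likely than complete suppression, although its size cannot be predicted from the design. With comparable viability, that pattern would support the reading that raised miR-181b-3p restrains HUVEC sprouting.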